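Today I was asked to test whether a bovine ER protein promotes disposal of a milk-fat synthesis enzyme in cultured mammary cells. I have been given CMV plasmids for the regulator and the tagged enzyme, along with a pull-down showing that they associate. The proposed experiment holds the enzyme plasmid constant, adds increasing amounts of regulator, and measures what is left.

I need to set the enzyme level first. CMV could make enough to swamp the cell's ER disposal machinery, leaving it stable however much regulator binds. I will try a weaker promoter, such as SFFV U3, and confirm that it lowers expression here. Holding total DNA constant, I will reduce the enzyme dose until its with-regulator/without-regulator ratio, divided by that of a matched unrelated protein, stops falling. Only then will I vary the regulator. Saturation is an inference from another system, so this titration will show whether it matters in ours.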